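An imaging researcher might reasonably expect a drug effect seen across many volunteers to survive a change of noise filter. Under ketamine, however, connections between brain regions mostly strengthen after one standard clean-up and mostly weaken after another. One possibly leaves artefacts behind, though the other may discard neural activity.

Hearing researchers ask which layer of an artificial network best resembles a brain region. Separate groups of listeners give much the same answer, but a metric that reweights the network's features can choose a different layer from one that doesn't. In both fields, adding people leaves the decisive choice untested.

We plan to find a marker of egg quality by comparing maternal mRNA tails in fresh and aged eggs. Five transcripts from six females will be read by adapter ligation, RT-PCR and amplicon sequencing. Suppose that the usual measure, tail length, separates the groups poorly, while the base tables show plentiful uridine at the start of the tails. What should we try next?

Scoring that uridine as a biological trait is tempting, but first line up the cases.

| Case | Repeated across | Held fixed | Claim at risk |
|---|---|---|---|
| Ketamine | Volunteers | Clean-up | Direction of change |
| Hearing | Listeners | Metric | Exact layer |
| Eggs | Females | Library method | Amount and site of uridine |

The table identifies what is untested, but cannot predict the error. It is a separate, unexplained observation that ligation-PCR can show first-position uridine rivalling adenosine when other methods show little enrichment. We might therefore build a marker on a modification that the eggs rarely carry.

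Both imaging problems can be exposed by recomputing, whereas ours requires independently prepared libraries. Run ribodepleted RNA-seq on both egg groups, seeking a few dozen junction reads per transcript in each. That tests for a gross overestimate, although a subtle group difference will need more. Compare presence, frequency and position between methods, and develop junction uridylation as a marker only if it is confirmed.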